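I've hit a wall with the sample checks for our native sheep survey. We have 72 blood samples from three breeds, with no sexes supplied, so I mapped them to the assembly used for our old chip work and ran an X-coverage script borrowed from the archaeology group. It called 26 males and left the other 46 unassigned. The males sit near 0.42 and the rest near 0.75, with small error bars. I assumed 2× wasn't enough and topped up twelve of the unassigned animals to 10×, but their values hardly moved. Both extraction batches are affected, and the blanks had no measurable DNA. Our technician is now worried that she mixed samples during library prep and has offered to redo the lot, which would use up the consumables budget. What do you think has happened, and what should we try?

Your 46 unassigned animals are very probably ewes, and I wouldn't remake any libraries. On an older sheep assembly such as Oar_v4.0, both sexes can fall well below the expected 0.5 and 1.0. Your script probably uses the human cutoffs of below 0.6 for males and above 0.8 for females, which would strand your ewes. Gaps and poorly mappable sequence on X are the suspected cause, and extra depth won't remove the shift.

Check the script for those cutoffs, human chromosome lengths or an assumed 22 autosomes, since sheep have 26. Then plot all 72 ratios and set two cutoffs in the gap between the clusters. For Oar_v4.0 at mapping quality 20, start by calling females when the ratio minus 1.96 standard errors exceeds 0.65, and males when the ratio plus 1.96 standard errors is below 0.50, leaving the rest unassigned. Other assemblies or filters need their own cutoffs. Your 2× is plenty.

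With no recorded sexes, confirm by remapping a few animals from each group to a current Rambouillet assembly that includes a Y. Male-specific Y coverage should appear in the 0.42 group and be essentially absent from the others. An SRY PCR with an autosomal control and a known ram and ewe is a cheap fallback. To trace the shift itself, recalculate from your existing BAMs with mosdepth, comparing median X and autosomal depth in windows that exclude gaps, repeats and the pseudoautosomal region.

You can tell your technician that nothing here points to her prep. Mixing would scatter the ratios, whereas two tight groups, one nearly twice the other, are what ewes and rams should give. For further reassurance, the twelve 10× samples should show heterozygous allele fractions centred on 50%.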